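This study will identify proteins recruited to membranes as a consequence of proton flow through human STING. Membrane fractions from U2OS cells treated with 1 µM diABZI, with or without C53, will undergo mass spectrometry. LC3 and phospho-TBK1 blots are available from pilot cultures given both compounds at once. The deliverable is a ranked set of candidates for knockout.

Candidates will be ranked only from cultures given C53 at peak Golgi localization of STING, before LC3 lipidation develops. Imaging will establish that time, expected near 60 minutes. Concurrent dosing can confine STING to pre-Golgi puncta that still signal through TBK1, so the pilot blots cannot establish selectivity, and proteins that merely require STING transport would be misclassified as channel dependent. Each batch must show Golgi entry and exit on matched confocal coverslips. Because evidence for confinement varies among laboratories, concurrent dosing will be imaged as well.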